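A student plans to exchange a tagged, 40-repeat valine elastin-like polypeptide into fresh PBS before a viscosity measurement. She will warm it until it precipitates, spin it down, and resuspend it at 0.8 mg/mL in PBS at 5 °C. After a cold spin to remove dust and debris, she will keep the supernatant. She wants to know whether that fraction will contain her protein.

**When can this procedure lose protein?**

It loses protein when aggregates survive cooling and join the cold pellet, as happens with a tagged 20-repeat leucine construct. Labs' findings differ, so users of such short, hydrophobic chains should check that pellet on a gel.

**Does that apply here?**

No. Her polypeptide has 40 valine repeats, and it goes back into solution in PBS at 5 °C at this concentration.

**What should she do?**

She should resuspend and spin cold as planned, without sonicating, and take the supernatant for her viscosity measurement.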